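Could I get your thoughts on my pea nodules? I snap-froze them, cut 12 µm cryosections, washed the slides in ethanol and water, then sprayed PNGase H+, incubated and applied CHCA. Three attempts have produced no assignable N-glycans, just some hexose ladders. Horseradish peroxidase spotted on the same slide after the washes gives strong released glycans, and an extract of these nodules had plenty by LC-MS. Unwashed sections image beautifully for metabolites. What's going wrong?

My best bet is the unfixed tissue, so I'd switch to formalin-fixed, paraffin-embedded nodules, keeping frozen ones for metabolites. Your peroxidase shows that the enzyme and matrix work on the slide, and LC-MS shows the glycans exist. The ladders are probably starch or wall fragments.

I'd consider these causes in order:

1. The proteins are probably inaccessible or lost in the washes. Fix intact nodules (spare snap-frozen ones will do) in 10% neutral buffered formalin for 24 hours, rinse, dehydrate, embed and cut at 7 µm. Dewax, rehydrate, then retrieve in citraconic buffer at pH 3 and about 95 °C for 20 to 30 minutes. Dry without a water rinse, because PNGase H+ works best near pH 2.6. Polylysine-coated slides help retain sections.
2. The tissue inhibits the enzyme or raises the local pH above its acidic optimum. Wash more thoroughly before retrieval and check that the enzyme solution is buffered at the recommended pH.
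3. Sugars or lipids suppress the signal. Add a Carnoy's wash, and if ladders still dominate, try amylase followed by rinsing, all before retrieval.

Results with frozen versus embedded tissue vary between labs, so compare your current prep with a paraffin pilot before committing your samples. Spot peroxidase on the tissue itself before digestion, and a free glycan standard elsewhere on it afterwards. If both show but native glycans don't, access or protein loss is the problem. If only the standard shows, it's inhibition, and if both fade, it's suppression.

If you only have cryosections left, fixing them on the slide for 30 to 60 minutes before washing and retrieval might work, but check that against a paraffin control when you can.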